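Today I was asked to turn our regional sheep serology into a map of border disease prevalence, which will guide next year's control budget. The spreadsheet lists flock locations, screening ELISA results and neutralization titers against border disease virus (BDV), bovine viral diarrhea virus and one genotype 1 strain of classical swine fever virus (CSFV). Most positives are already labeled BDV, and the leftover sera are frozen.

I cannot map those labels yet. A CSFV-related ovine pestivirus can produce this same ranking, because its antibodies may barely neutralize genotype 1 while strongly neutralizing genotype 2. I will have the sera rerun, including those with low CSFV titers, adding two genotype 2 strains and, if possible, the ovine virus. Using each species' top titer, I will count probable BDV only where it still leads fourfold across a flock's animals. Flocks where genotype 2 leads go to the veterinary authority and stay provisional on my map until sequencing identifies the virus.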